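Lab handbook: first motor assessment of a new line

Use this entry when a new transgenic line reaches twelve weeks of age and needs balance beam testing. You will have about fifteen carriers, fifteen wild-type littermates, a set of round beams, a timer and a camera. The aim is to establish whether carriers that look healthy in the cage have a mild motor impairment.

1. After two training days, film three trials each at 12, 10, 8 and 6 mm. A deficit may show at only some diameters. Going widest first mixes diameter with practice or fatigue.
2. Score every trial blind as a walk, a crawl (for example, belly dragging or side clasping) or a failure (fall, jump or rescue). This matters most, because in at least one mildly impaired line, crawlers often keep pace with walkers and timing misses them.
3. Divide walks by attempts for each mouse and beam, so that failed trials count.
4. Log times and hindlimb slips by style, and compare times between styles and genotypes on each beam. Labs get differing results, and your crawlers may also be slow.
5. Check weight, strength and gait before blaming coordination. It is the probable explanation for crawling, but build, fear and motivation may contribute.
6. Choose the outcome that captures the difference. Retain times and slips if everyone walks or those measures separate the groups. If carriers walk less often in normal times, lead with walking success.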